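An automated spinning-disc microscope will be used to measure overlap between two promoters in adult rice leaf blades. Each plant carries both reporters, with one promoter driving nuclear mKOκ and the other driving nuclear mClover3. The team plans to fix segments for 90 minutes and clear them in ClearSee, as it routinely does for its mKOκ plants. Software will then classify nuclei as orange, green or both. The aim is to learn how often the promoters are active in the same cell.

**Question 1. Will sharing a nucleus ensure that both reporters are recorded fairly?**

No, because proteins in the same cell can differ in how well they withstand clearing. Ninety minutes of fixation preserves mKOκ, as it does tdTomato and mTurquoise2, but mClover3 also needs prior scraping and a total of three hours. Under the planned routine, double-positive nuclei could be classified as orange only. A bright orange channel would give false reassurance, whatever microscope was used. Substituting mNeonGreen would not help, as scraping and even overnight fixation fail to preserve it adequately.

**Question 2. How should these leaves be processed?**

Prepare them for mClover3, the more demanding partner. Without letting the blade dry, scrape its upper (adaxial) surface with two or three passes of a sharp razor. Cut it straight away into 5 mm pieces in 0.1% Silwet L-77 and 4% formaldehyde made fresh from paraformaldehyde. Apply vacuum at room temperature for all three hours, regardless of sinking. Let air in and pump down again five times at first, and repeat once every 15 minutes.

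Follow with two washes in phosphate-buffered saline, each lasting a minute. Transfer to ClearSee (25% urea, 15% sodium deoxycholate and 10% xylitol, each w/v) on a gentle shaker at room temperature. Supply new solution every one to three days. Older blades may take four weeks, although four days is enough for young ones.

**Question 3. What must be checked before the software's counts are trusted?**

Support for these conditions is limited and descriptive, so verify each channel. Divide a leaf known to express both reporters into live scraped, freshly fixed and cleared samples, and hold depth and acquisition settings constant. Confirm that the razor spared the target cells. Wild type handled the same way sets the background but says nothing about reporter survival. If shallow green nuclei are vivid alive and faint after clearing, adjust scraping and fixation before calculating overlap.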